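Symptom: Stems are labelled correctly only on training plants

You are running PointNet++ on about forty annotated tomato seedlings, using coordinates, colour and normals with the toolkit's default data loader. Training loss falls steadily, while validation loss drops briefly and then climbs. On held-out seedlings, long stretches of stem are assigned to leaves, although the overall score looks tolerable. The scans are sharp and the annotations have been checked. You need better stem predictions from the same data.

The network is overfitting, and your coordinate jitter may be far too gentle. Keeping noise below stem thickness seems sensible, but probably lets the model remember where points lie. Noise of about 4 to 11% of plant height destroys visible organ shapes yet can recover on the order of 15 points of stem F1.

1. Bring every seedling to a height of one, and obtain its normals before adding noise.
2. Find and disable the loader's noise clipping. Otherwise, raising the setting may have little effect.
3. On every training load, replace each coordinate x with x + σz, drawing a separate standard normal z each time. Do not alter colours, normals, labels or evaluation clouds.
4. Sweep σ through 0, 0.02, 0.04, 0.08 and 0.12, even if the previews look ruined. Go further if validation F1 has yet to level off.
5. Average several seeds and choose from the flat top of the stem F1 curve. The class average understates the change. Regard gaps of two or three points as ties.
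6. Make sure the climb in validation loss has gone, then check seedlings that played no part in tuning.

Also try drawing a new point subsample for each batch and spinning plants about the vertical. Expect less from shifting, tilting or scaling them. If leaves are individually labelled, turn each by up to 135° about the vertical through its base. You can also trade about half the leaves between plants of the same cultivar, matching their order along the stem and aligning base and direction. Judge any method that resamples against resampling alone, which may explain much of its benefit.

This advice has a narrow evidence base, so trust your own validation. Gains may be smaller with early stopping, more plants or several augmentations together. If you use coordinates alone or recompute normals after jittering, strong noise might make things worse, so keep low settings in the sweep.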